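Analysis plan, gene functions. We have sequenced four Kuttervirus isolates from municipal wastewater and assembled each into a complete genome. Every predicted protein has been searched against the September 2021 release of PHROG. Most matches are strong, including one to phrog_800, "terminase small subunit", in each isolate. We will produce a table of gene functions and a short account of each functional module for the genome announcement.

Copying each best hit's label is customary, but E-values measure family resemblance and cannot validate a family's name. We will therefore flag duplicated roles, read neighboring genes, and search all profiles, including labelled ones, against pdb70. In Kuttervirus, phrog_800 lies far from the usual terminase pair, sits among nucleotide metabolism genes, and matches deoxynucleoside kinase structures. If our isolates agree, we will report "putative deoxynucleoside kinase", however strong the family match, and record the original label, release and evidence. Conflicting evidence will mean "uncertain". Kinase activity will remain an inference until assayed.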